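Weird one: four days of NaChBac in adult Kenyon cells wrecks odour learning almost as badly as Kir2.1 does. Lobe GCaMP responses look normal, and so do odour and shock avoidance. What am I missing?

Your Kenyon cells are probably barely spiking, much as with Kir2.1. Days of NaChBac can suppress their firing while axonal and dendritic calcium recover to normal, probably because slow plateaus still admit calcium and local compensation boosts the influx. Naive avoidance largely bypasses the mushroom body, so it stays intact.

I'd consider these, in order:

1. Spiking is suppressed. Patch about ten cells per group in vivo at four days, using identically induced controls. Hold near −60 mV and give one-second steps from −40 to +100 pA in 10 pA increments. Count only fast, narrow spikes, scoring plateaus separately. Fewer spikes at the same current, with normal input resistance, confirms suppression.
2. Output or plasticity has changed. Image MBON-γ1pedc before and after pairing an odour with shock or dopamine neuron activation. Weak initial responses suggest impaired firing or transmission, whereas normal responses that fail to depress suggest impaired plasticity. Check raw baseline fluorescence too, because ΔF/F can conceal tonic activity.
3. The odour code has lost its specificity. This is plausible if firing is increased, since overlapping patterns link shock to both odours. Image individual somata and compare the fraction responding and the overlap between your training odours. Also train with one odour and test a novel one against air, since generalised avoidance would support this. A more dissimilar odour pair may then help.
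4. The induction is contributing. If you used Gal80ts, four days at 30 °C can itself reduce learning, so both parental controls need the same heat and recovery. With GeneSwitch, they need the same RU486. If you already have those controls and they learn well, drop this one.

If you can't patch, image odour responses in the cell bodies, averaging ΔF/F across all somata, including non-responders, without thresholding. Reduced responses there support suppression. If firing is normal, move to the output neuron. Cutting induction to two days is unlikely to help. Much weaker expression might excite the cells, but that's uncertain, so check spiking before testing learning at 12 or 24 hours.

If your real question is what extra activity does, use dTrpA1 at about 30 °C during training or testing alone, which avoids days of compensation, and confirm that it raises firing. To reduce sparseness specifically, block the APL neuron with shibire-ts, which should impair discrimination of similar odours more than dissimilar ones.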